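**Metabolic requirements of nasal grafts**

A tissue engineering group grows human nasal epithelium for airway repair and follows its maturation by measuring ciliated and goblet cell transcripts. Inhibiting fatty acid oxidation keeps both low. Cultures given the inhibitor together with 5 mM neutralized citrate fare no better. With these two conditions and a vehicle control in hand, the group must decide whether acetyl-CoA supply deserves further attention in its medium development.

No culture received citrate by itself. At this concentration, neutralized citrate or acetate can stall airway differentiation, perhaps by restraining fatty acid oxidation, and so conceal a rescue despite delivering acetyl-CoA. Score maturation with citrate alone before measuring metabolites, and reduce the dose if it suppresses.

Then ask whether cutting cytosolic acetyl-CoA production mimics the defect by inhibiting SLC25A1 and ATP citrate lyase separately. Ciliation can fall, although findings vary between laboratories and need checking in nasal cells. Before trusting unchanged ciliation, verify depletion and try knockdown or the lyase inhibitor BMS-303141.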